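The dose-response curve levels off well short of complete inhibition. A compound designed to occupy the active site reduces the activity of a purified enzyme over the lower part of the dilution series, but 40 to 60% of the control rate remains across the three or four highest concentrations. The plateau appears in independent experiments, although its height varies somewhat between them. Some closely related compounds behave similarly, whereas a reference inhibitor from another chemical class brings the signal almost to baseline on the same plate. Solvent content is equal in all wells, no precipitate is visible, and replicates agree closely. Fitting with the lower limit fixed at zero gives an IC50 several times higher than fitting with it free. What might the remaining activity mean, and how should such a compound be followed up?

Most likely the compound stops dissolving, so its free concentration stops rising. Invisible aggregates are common, and both the variable plateau and the similar analogues fit. The reference inhibitor argues against ordinary assay background.

In order of likelihood, the possibilities are:

1. Solubility is limiting. Centrifuge the top concentrations in assay buffer at 20,000 g for 30 minutes and quantify the supernatant by HPLC. Repeat the curve with 0.01% Triton X-100 or more cosolvent, which may deepen inhibition.
2. Inhibition is truly partial, because the compound binds outside the active site or leaves room for substrate. Vary substrate and inhibitor together, looking for Dixon plots that level off, and try another substrate.
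3. The preparation contains a resistant enzyme form or contaminant that only the reference blocks. Compare another batch.
4. The compound contributes signal that offsets inhibition. Test it without enzyme and with product alone.

Start with the centrifugation. If dissolved concentration levels off where inhibition does, fit only the soluble range and pursue more soluble analogues. If it keeps rising, confirm the plateau with another readout and measure binding directly before claiming partial inhibition.

Meanwhile, report the free-fit midpoint as apparent, together with maximum inhibition. Forcing zero fits the wrong model, but the free midpoint also flatters a solubility-limited compound, so rank the series by inhibition at one soluble concentration.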